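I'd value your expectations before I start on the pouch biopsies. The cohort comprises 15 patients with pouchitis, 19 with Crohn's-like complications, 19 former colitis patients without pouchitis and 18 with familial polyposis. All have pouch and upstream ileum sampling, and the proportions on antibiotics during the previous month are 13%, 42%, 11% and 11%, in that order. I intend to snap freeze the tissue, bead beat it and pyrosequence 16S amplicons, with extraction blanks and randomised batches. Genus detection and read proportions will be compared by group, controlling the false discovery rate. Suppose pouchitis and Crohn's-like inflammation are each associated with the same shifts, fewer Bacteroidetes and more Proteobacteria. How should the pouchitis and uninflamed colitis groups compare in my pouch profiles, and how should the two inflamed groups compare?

The uneven antibiotic exposure deserves the closest look, because drugs such as metronidazole and ciprofloxacin act on the very taxa you are comparing. It hardly touches your first comparison, with two of 15 pouchitis patients exposed against two of 19 uninflamed colitis patients. It matters more between the inflamed groups, where the figures are two of 15 and eight of 19. As a rough illustration, if treatment moved a phylum by 20 percentage points, that imbalance would separate the group means by about six points. This is probably well inside the variation between patients and unlikely to survive correction at these group sizes, although a particularly susceptible genus could show a difference.

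The handling steps have side effects too. Freezing and thawing rupture some cells, but their DNA stays in the tube if the biopsy goes straight into lysis buffer. Bead beating shears DNA, though generally to lengths well above your amplicon, and it releases host DNA that can reduce amplification efficiency. Reagents and plastics can contribute proteobacterial DNA, which would mimic your expected shift if inflamed biopsies contained very few bacteria. Pouch mucosa is normally well colonised, however, and your blanks and randomised batches address this. These effects are much more likely to disturb rare genus detection than to create or erase a major phylum shift.

On your supposition, expect pouchitis samples to show lower Bacteroidetes and higher Proteobacteria read proportions than uninflamed colitis pouches, with less frequent detection of Bacteroidetes genera that fall near the detection limit. The two inflamed groups should look broadly alike, with few or no significant differences, although that would not prove equivalence. Before attributing any difference between them to Crohn's-like disease, check that it persists among the 13 and 11 patients without recent antibiotics.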